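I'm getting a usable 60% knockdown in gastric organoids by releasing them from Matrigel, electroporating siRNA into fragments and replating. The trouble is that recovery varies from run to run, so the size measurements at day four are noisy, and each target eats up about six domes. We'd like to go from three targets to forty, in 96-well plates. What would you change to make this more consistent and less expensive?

I'd keep electroporation, since it already works, but move to a small-volume multiwell format with counted cells. Variable fragment size and input are the likeliest sources of your noise, and both are fixable.

Harvest at the same age each time, ideally three or four days after splitting. Digest one pooled batch with TrypLE to single cells and tiny clusters, strain through 40 µm and count. Use 10 µM Y-27632 from the day before until two days after. In 20 µL Nucleofector strips or plates, start with 50,000 cells and 0.5 to 1 µM siRNA, and compare a few programs using your best target, since settings won't transfer directly. One reaction should supply four to six wells, probably from about one dome.

Seed roughly 3,000 to 5,000 viable cells per well in 5 to 10 µL of Matrigel, working from a chilled, frequently mixed suspension. Fill the outer wells with PBS. Image on days one and four, and analyze growth relative to day one, normalized to that plate's nontargeting controls. This removes much of the recovery effect. Record organoid number too, so that early killing isn't normalized away, and include a PLK1 or KIF11 siRNA as a delivery control.

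If you lack a multiwell electroporator, or recovery remains erratic, try reverse transfection. Incubate clusters with RNAiMAX and 25 to 50 nM siRNA for four to six hours in a low-attachment plate, then embed. It is cheaper and gentler, but knockdown is less predictable in organoids. Self-delivering siRNA, such as Accell at 1 µM, needs the least handling but costs more per target.

You could also transfect after embedding, so that every target starts from one recovered batch. Seed near the surface of Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels, then add lipid-siRNA complexes to the medium. Set Matrigel alone hinders delivery, but this mixture lets complexes reach the organoids. Knockdown in gastric organoids is uncertain, and the matrix can affect size, so check both against your current method.

Before ordering all forty, run your three known targets on two separate days, checking knockdown by qPCR at 48 hours and again on day four. Adopt the cheapest method that stays near 60% with reproducible growth. Then screen small-scale siRNA pools in three independent runs, and buy individual siRNAs only to confirm hits, requiring at least two to agree.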